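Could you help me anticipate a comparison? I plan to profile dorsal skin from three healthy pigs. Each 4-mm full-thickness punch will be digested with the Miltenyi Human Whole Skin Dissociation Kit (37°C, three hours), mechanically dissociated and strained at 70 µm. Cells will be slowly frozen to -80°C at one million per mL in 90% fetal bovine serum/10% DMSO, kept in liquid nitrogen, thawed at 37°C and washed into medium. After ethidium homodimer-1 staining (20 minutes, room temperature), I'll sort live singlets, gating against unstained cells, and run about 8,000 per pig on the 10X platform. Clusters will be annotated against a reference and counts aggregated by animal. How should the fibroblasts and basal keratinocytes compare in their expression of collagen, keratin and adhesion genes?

My first question is whether freezing and thawing could distort the comparison. They can induce stress transcripts and kill fragile cells, and three hours at 37°C will itself raise FOS, JUN and heat-shock genes. But cells that survive slow freezing in serum and DMSO generally retain good RNA, and the sort removes those with broken membranes. To change my answer, handling would have to erase lineage differences of roughly tens to hundreds of fold. Shifted cell proportions, perhaps with fewer keratinocytes, are much more plausible.

I also wonder about RNA from broken cells, since collagen and keratin transcripts are abundant enough to enter unrelated droplets. Washing and sorting should leave only a low background, which could put a few keratin counts in fibroblasts but would hardly reverse the contrast.

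So I expect a clear separation in all three pigs. Fibroblasts should express far more COL1A1, COL1A2, COL3A1 and collagen V and VI genes, alongside DCN and LUM. Basal keratinocytes should express far more KRT5, KRT14 and KRT15. Adhesion genes should divide by function: keratinocytes will favour cell junction genes such as CDH1, DSP and DSG3, and basement membrane attachment genes such as ITGA6, ITGB4 and LAMB3, while fibroblasts favour FN1, CDH11 and ITGA11. Both should express ITGB1. I would compare collagens individually, because the hemidesmosomal COL17A1 should be much higher in basal keratinocytes, and both populations can make COL7A1.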